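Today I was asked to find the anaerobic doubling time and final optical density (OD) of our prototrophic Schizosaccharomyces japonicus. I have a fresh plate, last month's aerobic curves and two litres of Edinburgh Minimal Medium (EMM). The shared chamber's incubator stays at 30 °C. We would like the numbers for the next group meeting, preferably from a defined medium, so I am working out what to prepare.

An early rise in OD after leaving air does not demonstrate lasting anaerobic growth. Cells bring sterols and unsaturated fatty acids with them, and even S. pombe manages a few divisions. I therefore need a passage in the chamber before I measure anything.

My biggest uncertainty is the EMM. S. japonicus uses hopanoids in place of sterols, so I need not add any, and at 37 °C it can grow in EMM about as quickly without oxygen as with it. But there is also a report of failure, with no supporting data, from a setup usually kept at 30 °C. The cause is untested, so I cannot blame temperature. I have to try it here.

First, I will grow aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES). In the chamber, each will go into its own medium, purged of oxygen, until the end of exponential phase. Those cultures will seed my pilot flasks, and I will run both media in air too.

Anaerobic YES is my positive control. S. pombe is my negative control, and if it keeps dividing I will look for oxygen.

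Should anaerobic EMM fail while aerobic EMM and anaerobic YES grow, I will change medium. YES would do, but the tested defined option suits us better. It is yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. I will keep the supplements despite our prototroph, since it was tested that way.

Finally, I will record lag and plateau, fit the exponential slope μ of ln(OD) against time, and calculate doubling time as ln(2)/μ. Anoxia changes cell dimensions, so I will count cells as well. Only then will I schedule replicates or quote a final OD.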